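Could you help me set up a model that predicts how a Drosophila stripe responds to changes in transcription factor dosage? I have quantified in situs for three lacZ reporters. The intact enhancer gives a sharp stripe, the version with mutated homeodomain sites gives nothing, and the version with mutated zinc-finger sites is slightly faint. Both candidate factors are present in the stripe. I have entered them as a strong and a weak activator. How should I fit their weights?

Before fitting, make a reporter with both sets of sites mutated, because your data fix neither sign. The homeodomain sites might block repression through the zinc-finger sites, which would then look unimportant when mutated alone.

Stain all four lines together and normalize to a co-stained reference. If the double clearly exceeds the blank homeodomain mutant, model a repressor whose action the homeodomain sites inhibit, allowing that they may also activate. Your current model could predict that repressor's dosage response backwards. If the double stays blank, homeodomain activation remains plausible, though untested repressors are possible.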